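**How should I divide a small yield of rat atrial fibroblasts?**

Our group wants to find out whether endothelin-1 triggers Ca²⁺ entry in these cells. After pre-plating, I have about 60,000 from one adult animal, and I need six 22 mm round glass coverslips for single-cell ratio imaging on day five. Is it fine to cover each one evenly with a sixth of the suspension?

Put each 10,000-cell share in a 10 µL drop on dry glass, no wider than about 6 mm, and add 1–2 mL of medium after one to two hours in a humidified incubator. Image the middle of that patch. Even coverage gives only about 25 cells/mm². Sparse mouse cardiac fibroblasts become myofibroblast-like and can lose angiotensin II-evoked entry, so you could risk a false negative. Their working target of over 300 cells/mm² needs verifying for rat cells and endothelin-1, so compare several densities and stain for α-smooth muscle actin.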